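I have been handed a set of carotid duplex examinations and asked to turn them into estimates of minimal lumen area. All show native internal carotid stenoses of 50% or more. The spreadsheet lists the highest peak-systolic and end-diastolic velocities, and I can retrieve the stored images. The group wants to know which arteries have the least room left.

My spreadsheet is missing a column for lesion length. I would have guessed that a long narrowing slows blood, but such lesions tend to show higher velocities for the same opening. Without length, I would overcall them.

I'll measure each complete narrowing in diastole, in its longest view, and call that L in millimetres. With velocities in m/s, I get area in mm² from 0.31 × L/(peak-systolic velocity − 2.02) and again from 0.12 × L/(end-diastolic velocity − 0.63). A large mismatch means measuring again. I can't use denominators that are negative or near zero, or areas exceeding the normal distal lumen.

Anything under about 7 mm gets a flag, since length doesn't seem to matter there. I'll set aside near-occlusions, heavy calcification and cases with contralateral stenosis of at least 50%.

These will be rough figures. Duplex length is unvalidated, so I need a second observer. Other groups' experience also varies, so I'll seek reference imaging and check whether including length really reduces my errors.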